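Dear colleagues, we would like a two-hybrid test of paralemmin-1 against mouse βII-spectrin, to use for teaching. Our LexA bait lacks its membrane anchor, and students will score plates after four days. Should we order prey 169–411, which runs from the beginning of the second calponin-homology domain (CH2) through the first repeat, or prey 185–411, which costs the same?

Thanks for the request. Membrane attachment could keep a bait out of the nucleus, but you have removed the anchor.

Your first option takes its edge from an annotation, and an annotated unit can include a stretch that hampers the very activity you want. A slightly smaller piece then does better. When a receptor's whole extracellular region is displayed on yeast, for instance, a short hydrophobic end can spoil display, probably through aggregation, and trimming it helps.

In your case the unwelcome stretch is the first helix of CH2, which probably masks the binding site. Prey 169–411 retains it and gives so little activity that students could score a real interaction as negative.

Please choose 185–411, although it begins inside the domain. With β-spectrin, dropping CH1 alone is insufficient, and losing these further sixteen residues allows growth at 100 mM 3-aminotriazole. If you can afford both, use 169–411 as the matched comparison. Plate across 0–200 mM, including 1, 2, 5 and 10 mM, since weak and strong pairs can look alike without the inhibitor.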